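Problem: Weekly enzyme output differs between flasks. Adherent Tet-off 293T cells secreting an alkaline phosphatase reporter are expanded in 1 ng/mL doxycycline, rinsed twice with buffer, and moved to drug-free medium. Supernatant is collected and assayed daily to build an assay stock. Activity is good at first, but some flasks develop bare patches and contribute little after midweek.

Blaming leftover doxycycline and rinsing harder would probably worsen matters, because rinsing can loosen these weakly attached cells. Omit the rinse. Drain gently, refill slowly and at once with warm, drug-free medium, and replace it after 24 hours. If 2% of the liquid stays behind, each change dilutes the drug about fiftyfold. This advice rests on limited experience with vector producers, so check it for your enzyme in replicate rinsed and unrinsed flasks, comparing activity × volume, summed over the week and divided by growth area.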